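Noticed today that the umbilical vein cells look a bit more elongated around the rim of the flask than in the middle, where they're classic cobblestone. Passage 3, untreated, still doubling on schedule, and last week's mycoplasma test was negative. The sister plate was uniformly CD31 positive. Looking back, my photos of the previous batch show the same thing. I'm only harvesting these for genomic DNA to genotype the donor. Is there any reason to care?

No, go ahead and harvest. HUVECs often look more elongated near the rim, where cell density and medium movement differ from the middle. Normal growth, uniform CD31, a negative mycoplasma test and the same pattern in the previous batch all point to a healthy culture, and cell shape won't change the donor's genotype.

Take the whole flask, rim included. A confluent T25 gives a few micrograms of DNA, which is plenty for genotyping, and it's handy to freeze a spare pellet in case you need to repeat the extraction.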